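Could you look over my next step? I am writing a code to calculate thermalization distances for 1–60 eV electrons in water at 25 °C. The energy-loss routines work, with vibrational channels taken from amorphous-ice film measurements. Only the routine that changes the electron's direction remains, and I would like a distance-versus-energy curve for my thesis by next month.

The natural first move is to borrow the elastic column from the same ice tables and scatter isotropically. That treats it correctly as momentum transfer, but the scattering is too weak for the liquid. Distances can come out several times too long, particularly under 20 eV. Scaling the column to fit one energy leaves others wrong.

Write the routine this way instead.

1. Obtain liquid-microjet-derived elastic mean free paths and the angular cross sections that belong with them.
2. Calculate σ_el = 1/(33.4 λ_el), which gives nm² for λ_el in nm.
3. At each energy, integrate (dσ/dΩ)sin θ into a normalized cumulative table. Invert it with a random number for θ, and pick a uniform azimuth.
4. Check σ_el(1 − ⟨cos θ⟩) against liquid momentum-transfer values, roughly 3–10 times below σ_el.

Other groups' experience is uneven, so test the curve yourself at two places. Below 2.5 eV, use photoinjection distances. At 8–14 eV, aim for the 7–8 nm root-mean-square separation inferred from radiolysis. A faulty model can pass either test alone.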